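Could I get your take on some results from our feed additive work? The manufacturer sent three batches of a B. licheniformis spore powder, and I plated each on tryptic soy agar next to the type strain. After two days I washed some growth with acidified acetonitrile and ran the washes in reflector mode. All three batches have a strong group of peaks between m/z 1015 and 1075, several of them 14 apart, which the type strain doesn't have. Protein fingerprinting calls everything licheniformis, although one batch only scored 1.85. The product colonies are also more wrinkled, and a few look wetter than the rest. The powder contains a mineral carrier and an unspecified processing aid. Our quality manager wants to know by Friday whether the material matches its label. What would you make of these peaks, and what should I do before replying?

Those peaks are probably lichenysin, which is normal for B. licheniformis. The type strain, DSM 13, can lack detectable lichenysin despite carrying the genes, so it's a poor reference for these peaks. Wrinkling also varies between strains, so neither difference implies mislabelling. However, surfactin from another Bacillus is only 1 Da heavier. Recalibrate and compare monoisotopic sodium adducts: lichenysin gives 1029.7, 1043.7 and 1057.7, and surfactin 1030.6, 1044.7 and 1058.7. Run a confirmed lichenysin producer alongside if you can get one in time.

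Today, restreak wrinkled and wet colonies from each batch, then repeat the washes and fingerprint young cultures with full formic acid extraction, since spores or slime could explain 1.85. Purifying also removes additive carryover. Send anything ambiguous for gyrB sequencing.

On Friday, if the repeats agree, report "consistent with B. licheniformis", and otherwise mark that batch pending. Any labelled count or strain needs a spore count or strain typing too.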